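To learn how yeast mend broken DNA, geneticists arrange for one kind of repair to rebuild a nutritional gene, then count colonies that grow without the nutrient. Yet some mutants make the correct repair and fail to grow. Nobody knows why, though delayed growth or a silenced gene might explain it.

The count comes out low because it demands both repair and growth. Any test that sees an event only through its sequel has this weakness.

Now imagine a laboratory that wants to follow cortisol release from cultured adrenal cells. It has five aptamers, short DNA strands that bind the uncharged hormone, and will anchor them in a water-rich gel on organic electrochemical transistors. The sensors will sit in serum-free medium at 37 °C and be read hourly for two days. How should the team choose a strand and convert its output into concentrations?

Binding corresponds to the repair, and the electrical signal to the growing colony. The step between them is probably a change in shape, which makes the charged DNA layer thinner or thicker. Temperature alters a strand's starting shape, so a convenient test on the bench could reject one that binds perfectly well and would signal in the incubator.

The yeast give no warning of a further complication. One aptamer can push the output down in a cool room and up at body temperature, and taking a fresh baseline won't correct that.

The team should therefore try every strand at several controlled temperatures between 18 and 37 °C, adding increasing doses of cortisol in triplicate, with a nonbinding strand for comparison. A reproducible response that grows with dose counts, whichever way it points. Both its direction and the curve used to calculate concentrations must be measured at 37 °C, in the culture medium.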